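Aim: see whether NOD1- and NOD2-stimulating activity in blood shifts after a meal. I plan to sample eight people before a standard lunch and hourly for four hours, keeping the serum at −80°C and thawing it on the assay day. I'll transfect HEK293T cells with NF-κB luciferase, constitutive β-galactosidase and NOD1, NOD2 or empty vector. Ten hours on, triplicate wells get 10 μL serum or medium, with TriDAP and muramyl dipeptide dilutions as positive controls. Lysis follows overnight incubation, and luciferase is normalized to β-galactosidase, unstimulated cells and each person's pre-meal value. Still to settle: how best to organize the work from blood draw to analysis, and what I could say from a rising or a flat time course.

Let's first consider whether freezing could hide activity. Small peptidoglycan fragments have no fold to lose, so one thaw from −80°C should cost little, and similarly at every time point.

What might not cancel against baseline? Lunch changes lipids and insulin, which could affect NF-κB or β-galactosidase. Our empty-vector wells and raw β-galactosidase readings should expose general effects. Altered ligand uptake could escape both, so we should spike some pre-meal and post-meal sera with submaximal agonist. That also gives us a detection limit in serum.

We can go ahead, standardizing the preceding fast, clotting time and spin, and freezing single-use aliquots. We thaw each person's five samples together and put their 45 wells on one plate with medium and standards, using one transfection mix per construct and a constant serum fraction. We then compare each receptor's time course with empty vector, treating the eight people as our replicates.

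A receptor-dependent rise with steady spike responses would show increased serum NOD1- or NOD2-stimulating activity after lunch. It would not identify the ligand or its source, and a fasting day would separate meal from time of day. A flat course with working controls would mean no detectable change at those sampling times.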